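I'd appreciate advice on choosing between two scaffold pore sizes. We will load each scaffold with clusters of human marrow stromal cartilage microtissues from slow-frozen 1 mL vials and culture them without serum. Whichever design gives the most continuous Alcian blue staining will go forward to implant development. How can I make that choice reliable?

Staining continuity comes from the places where microtissue surfaces meet and fuse. Direct thawing into serum-free medium kills cells on those surfaces, although overall viability stays fairly high. It also leaves persistent glycosaminoglycan-poor seams that you could mistake for a scaffold fault. Graded washing preserves viability and improves staining. At 37 °C throughout, wash each thawed vial's contents in 10 mL of DMSO-free 90% fetal bovine serum, soak for five minutes each in 50% and 10% serum, then wash into serum-free medium. Load both designs from that washed pool.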